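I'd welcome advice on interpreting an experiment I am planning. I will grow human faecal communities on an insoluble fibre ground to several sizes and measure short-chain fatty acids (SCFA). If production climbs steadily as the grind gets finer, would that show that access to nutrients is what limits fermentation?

That trend alone wouldn't show it, because something inedible can give the same pattern. With 5% glucose in minimal medium, 24-hour faecal cultures yield modestly more SCFA when glass beads are present, and finer beads add more. Labs disagree on this, so try it in your setup. Compare fine and coarse beads, at your fibre's mass and at 500 mg per 2 mL, with particle-free cultures, keeping donors and fermentable carbon the same. Should fine beads come out ahead, access may be only part of the story. Run that comparison before naming a cause.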